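Drop neurons from a calcium-imaging recording, and the estimated strength of activity propagation can fall, although the brain is unchanged. Animals with more recorded cells may therefore score higher for that reason alone.

Similarly, total LysoTracker Deep Red signal, often expected to report stress, rises with the amount of living tissue in a tumour spheroid. Healthy controls outshine smaller, treated spheroids. Both measures have a second input.

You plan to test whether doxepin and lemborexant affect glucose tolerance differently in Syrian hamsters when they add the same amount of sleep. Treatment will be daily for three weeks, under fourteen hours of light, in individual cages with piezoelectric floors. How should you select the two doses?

When treatments alter a measure's second input unequally, the one that raises it most is overvalued.

| Score | Intended input | Second input |
|---|---|---|
| Propagation estimate | Neural dynamics | Neuron count |
| Total fluorescence | Stress | Living tissue |
| Piezo sleep | Sleep | Still, evenly breathing wakefulness |

Doxepin hamsters might thus sleep less than reported, leading you to reject duration wrongly.

In mice, piezo error varies by drug and is especially large with doxepin, probably owing to sedation. Equal piezo gains cannot certify equal sleep there, and hamsters need checking. Neurons can be counted from the existing recording, but quiet waking requires another instrument:

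- Record EEG/EMG in a subset under vehicle and each candidate dose, at the planned hour.
- Compare total and NREM sleep, separating light from dark.
- Select doses whose EEG difference is confidently small relative to the gain.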